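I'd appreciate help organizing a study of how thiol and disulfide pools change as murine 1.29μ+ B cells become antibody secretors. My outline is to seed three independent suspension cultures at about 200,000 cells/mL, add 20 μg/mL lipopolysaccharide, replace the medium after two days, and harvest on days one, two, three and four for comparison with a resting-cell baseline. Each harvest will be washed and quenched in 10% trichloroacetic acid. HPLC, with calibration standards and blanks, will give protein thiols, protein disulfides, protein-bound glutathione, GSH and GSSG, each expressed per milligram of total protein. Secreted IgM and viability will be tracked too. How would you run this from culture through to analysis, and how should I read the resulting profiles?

Crowding could shift redox status if cells exhausted their medium. From 200,000/mL, roughly daily doubling gives about 800,000/mL by day two, when you replace the medium, and growth generally slows with differentiation. Density is therefore unlikely to drive the profiles. Count cells at each harvest, and take the baseline from growing, uninduced cultures.

Wash quickly in cold PBS and quench immediately, since acid arrests thiol exchange. Measure GSH and GSSG in the supernatant. Wash and split the pellet, measuring free thiols in one portion. In another, block thiols with N-ethylmaleimide, remove the excess, reduce, and measure newly exposed thiols and released glutathione. Subtract the glutathionylated cysteines and halve the remainder to obtain protein disulfides. Measure total protein from the same pellet.

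Plot each culture against its own baseline, treating the three cultures as your replicates. Express IgM as secretion per viable cell per interval, allowing for the medium change, and interpret late points alongside viability. Because cells enlarge, a flat value per milligram can mean more per cell.

Read the profiles as changes accompanying LPS-driven differentiation. Protein disulfides rising with IgM, while GSSG/GSH and protein-bound glutathione stay low, would indicate expanding secretory folding without general oxidative stress. If those two measures also rise while viability holds, the oxidative shift extends to the glutathione pool.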